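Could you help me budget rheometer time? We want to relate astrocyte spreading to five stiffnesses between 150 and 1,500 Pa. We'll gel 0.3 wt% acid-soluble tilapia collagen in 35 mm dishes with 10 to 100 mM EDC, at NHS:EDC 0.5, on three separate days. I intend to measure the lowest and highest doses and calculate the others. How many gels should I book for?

The count depends on whether unmeasured samples can be read off a line between two endpoints. If the response is irregular, replication makes the ends more precise while leaving the middle just as wrong.

Your three intermediate gels are in that position. With NHS at half the EDC concentration, this collagen does not stiffen linearly with dose. The reason isn't known, and I couldn't tell you which way each calculated value would err. An apparent threshold in spreading might simply be a mislabelled modulus.

Change the recipe before booking. Fix NHS:EDC at 0.1, omit neutralizing buffer, and start at 22 mM EDC, because 10 mM won't give a stable gel. Using 22, 37, 53, 77 and 100 mM should take you steadily from about 150 to 1,500 Pa, beyond which there is a plateau. You still need a middle calibration point, since the slope drops from about 23 Pa/mM below 50 mM to 14 above it. Book for at least nine gels, one each at 22, 50 and 100 mM from every casting day. Measure them at 37 °C after 24 hours, and interpolate within each half of the range.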